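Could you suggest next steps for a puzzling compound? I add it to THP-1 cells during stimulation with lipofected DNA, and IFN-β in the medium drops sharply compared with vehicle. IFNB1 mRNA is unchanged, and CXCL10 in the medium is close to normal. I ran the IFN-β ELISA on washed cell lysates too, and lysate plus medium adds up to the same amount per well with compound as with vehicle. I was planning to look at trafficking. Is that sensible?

Yes, go ahead with trafficking. Low interferon with preserved mRNA can reflect a global translational shutdown, which CXCL10 may escape, so normal CXCL10 alone would not have reassured me. That explanation requires less interferon to be made, however. Your lysate and medium together contain the full amount, so the protein is being synthesized and held back.

Start with a time course of both compartments, using vehicle as the baseline and brefeldin A as a positive control for retention. Express release as the amount in the medium divided by the total, and keep your usual viability measurement.

Next, stain fixed cells for IFN-β alongside endoplasmic reticulum and Golgi markers to see where it collects. Include unpermeabilized cells to detect protein stuck at the surface.

Compare endoglycosidase H and PNGase F digests of the retained protein. Sensitivity to endoglycosidase H suggests that it has not undergone processing in the medial Golgi.

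Finally, wash out the compound and follow whether the stored interferon appears in the medium. That will tell you whether the block is reversible.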